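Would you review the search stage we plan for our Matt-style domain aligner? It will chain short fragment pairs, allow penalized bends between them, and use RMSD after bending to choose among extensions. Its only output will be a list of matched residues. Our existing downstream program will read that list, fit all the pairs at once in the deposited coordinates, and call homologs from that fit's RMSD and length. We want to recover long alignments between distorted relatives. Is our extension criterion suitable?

Yes, it is. Bent RMSD causes trouble when it serves as the final evidence of homology. In Matt and FlexProt comparisons of remote domains, decoys also become much closer after bending, and the bent value is inferior to the rigid one for telling them from relatives. Your search hands over only residue pairs, and the verdict comes from one fit of the deposited structures. Bending is simply helping you find matches, which is a job it does well.

I would build the search in the ordinary way.

1. Enumerate short, gap-free fragment pairs between the two domains. Lengths of five to nine residues, as in Matt, are a reasonable choice.
2. Superpose each fragment pair independently and score it by length and local RMSD, so that longer, tighter matches are preferred.
3. Chain the pairs by dynamic programming, preserving sequence order and using no residue twice.
4. At each junction, allow the next fragment its own placement, subject to your bend penalty and limits. Matt's maximum of 45° per junction is a sensible starting point.
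5. Judge competing extensions by the residues gained, the bent RMSD and the junction cost. Demanding a tight rigid fit at this stage could exclude the displaced helices and strands you want to recover.
6. Stop when no permitted extension improves the score, and trace back the best chain.
7. Write out its residue pairs with chain identifiers, residue numbers and insertion codes, so that the downstream program retrieves the right atoms.
8. As with any change of aligner, recalibrate the downstream length weight and threshold on known homologs and decoys, then evaluate on superfamilies kept out of calibration.

Your design needs no extra correction for bending. Go ahead and use bent RMSD to choose the extensions.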